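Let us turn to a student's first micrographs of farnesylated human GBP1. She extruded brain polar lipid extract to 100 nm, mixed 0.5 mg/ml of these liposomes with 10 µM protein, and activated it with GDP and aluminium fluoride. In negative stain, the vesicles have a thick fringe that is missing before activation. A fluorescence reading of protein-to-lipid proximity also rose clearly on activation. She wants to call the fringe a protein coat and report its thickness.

She can, and I will show you how in a moment. First, recall when we would hesitate. Activated GBP1 can tuck its farnesyl groups into its own soluble polymers, and beside Folch fraction I liposomes it mostly does. You get free discs and stacks among bare vesicles. Extra phosphatidylserine or PI(4,5)P2 does not fix that, although 25% cholesterol supports binding.

But look at her lipid. She used brain polar extract, which supports stable coats, and her fluorescence reading agrees with her pictures. She has no reason to change the preparation, so we go straight to the ordinary measurement.

First, she checks the pixel calibration and picks fields from several grid squares, so that one attractive patch of stain does not decide the answer.

Second, she scores every intact, separate vesicle in those fields as fully coated, partly coated or bare. She does the same for the sample taken before activation.

Third, she draws lines perpendicular to the membrane at several places around each coated vesicle. Along each line, she measures from the membrane surface to the outer edge of the fringe.

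Fourth, she averages those readings within each vesicle and reports the mean and spread across vesicles. Why that order? Several readings from one vesicle are not independent observations.

Finally, she compares her value with the expected thickness, which is roughly 28 nm. That figure applies to cryo-EM, and a dried, stained specimen may differ somewhat, so her legend should say that she used stain.

The legend should also name the extract. Laboratories have had mixed results with these lipid preferences, so check that binding and imaging agree for your own batch. Hers already do, and she should report the fringe as a coat.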